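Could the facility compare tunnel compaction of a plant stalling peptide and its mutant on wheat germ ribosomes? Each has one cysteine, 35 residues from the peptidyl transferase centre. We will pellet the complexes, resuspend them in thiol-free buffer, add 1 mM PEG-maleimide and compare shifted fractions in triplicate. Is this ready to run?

Quenching by reducing agent is the usual concern, but your buffer exchange covers that. What troubles us is comparing two samples on a number that also reflects their individual baselines, since a baseline gap then looks like biology. In brain studies, for instance, large ventricles may mimic tissue damage by adding fluid signal to MRI measurements.

Your baseline is each chain's labelling when fully emerged, and the lower one will seem more buried. For one bacterial peptide, extended chains plateau around 25% and compact wild type at 40–50%, which reverses the apparent order. Your peptide may differ, but one position cannot tell us.

Please first supply both backgrounds with single cysteines at five-residue intervals from 20 to 45. We will establish each plateau, extending outward if necessary, and find where labelling falls to half of it. We will then assign greater compaction to the chain with more residues protected.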